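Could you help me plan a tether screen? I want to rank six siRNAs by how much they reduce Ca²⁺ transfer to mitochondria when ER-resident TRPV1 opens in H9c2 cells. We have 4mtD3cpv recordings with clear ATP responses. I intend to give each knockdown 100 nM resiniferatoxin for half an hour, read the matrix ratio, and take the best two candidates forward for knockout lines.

A slow ER leak competes with SERCA reuptake, so matrix Ca²⁺ may rise too little for 4mtD3cpv, despite good ATP responses. You could end up ranking noise. Build the screen on the more sensitive mito-R-GECO1. First titrate resiniferatoxin in control cells, expecting to need about 10 µM. Record a baseline and the first several minutes after addition in Ca²⁺-free buffer, because the rise becomes a fall by 30 minutes. Rank knockdowns by their fractional fluorescence increase relative to vehicle. Evidence for this sensor choice is narrow, so pilot both probes and check matrix pH.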